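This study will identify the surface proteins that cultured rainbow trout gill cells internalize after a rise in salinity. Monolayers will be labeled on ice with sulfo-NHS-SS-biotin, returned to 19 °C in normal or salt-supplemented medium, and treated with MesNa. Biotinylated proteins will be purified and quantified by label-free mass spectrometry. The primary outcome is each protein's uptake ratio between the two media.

Raw ratios would count unstripped surface label as uptake, so a pilot will measure internalization against stripped monolayers that never left the ice. Where the residual is appreciable relative to uptake, intact cells will receive free streptavidin after stripping, followed by extensive washing before lysis. Because this may not work in every laboratory, we will require controls to reach unlabeled levels without loss of intracellular staining in warmed cells. Identically processed cold controls will be subtracted from every peptide before ratios are calculated, and surface abundance will be measured in both conditions.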